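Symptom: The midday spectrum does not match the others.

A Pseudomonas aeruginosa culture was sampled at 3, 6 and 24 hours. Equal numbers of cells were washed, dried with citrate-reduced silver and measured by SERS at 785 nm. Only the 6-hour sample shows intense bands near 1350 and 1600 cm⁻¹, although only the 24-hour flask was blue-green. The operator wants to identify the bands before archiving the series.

Cause: Such spectra apparently arise when drying releases the cells' contents onto the silver. Pyocyanin can then dominate washed, late exponential cells, yet contribute little earlier or later, whatever the broth colour. Extra washing would not remove this source.

Action: Compare each full spectrum with pyocyanin and nucleobase standards on your colloid. Measure the filtered final wash and supernatant from undried cells mixed with colloid. Bands confined to dried cells support release. The mechanism is inferred and strains differ, so repeat the series on three days before fixing a harvest time.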